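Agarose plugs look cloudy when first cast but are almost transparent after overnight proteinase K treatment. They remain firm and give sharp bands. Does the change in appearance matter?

No, the clearing is normal, and it's what you hope to see. Freshly cast plugs are cloudy because intact cells scatter light. As the detergent and proteinase K break the cells down, that scattering disappears, leaving nearly transparent agarose with the DNA trapped inside. Firm plugs and sharp bands show that both the agarose and the DNA are in good condition, so keep your protocol as it is.

The change is a handy rough check on lysis. If a future batch stays milky or has an opaque centre, the usual reasons are too many cells or incomplete lysis. Another night in fresh proteinase K buffer often helps, and next time you can lower the cell density or, for tough-walled bacteria, lengthen the lysozyme step. Slight haze in a plug that runs well needs no attention.

Clear plugs are easy to lose during washes, so hold the tube against a dark background and pour off through a screened cap or past a clean spatula. Once washed, they will keep for months in TE at 4°C.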